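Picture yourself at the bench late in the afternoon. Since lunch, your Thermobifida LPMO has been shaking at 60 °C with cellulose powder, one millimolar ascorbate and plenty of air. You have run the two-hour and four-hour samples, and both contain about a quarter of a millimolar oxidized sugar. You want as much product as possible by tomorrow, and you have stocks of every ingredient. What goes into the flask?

Most of you would add enzyme and ascorbate, because surely vitamin C cannot survive that treatment. Yet enough reducing power can outlast the enzyme, and your product explains only a quarter of what you supplied. A second helping can actually cost you product, we think through peroxide damage to the incoming protein.

So divide the slurry. One tube gets the original dose of enzyme, one gets ascorbate, one gets both, and one gets nothing. Tomorrow, correct for dilution and compare. If enzyme alone works, ascorbate earns its place only by improving on that.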